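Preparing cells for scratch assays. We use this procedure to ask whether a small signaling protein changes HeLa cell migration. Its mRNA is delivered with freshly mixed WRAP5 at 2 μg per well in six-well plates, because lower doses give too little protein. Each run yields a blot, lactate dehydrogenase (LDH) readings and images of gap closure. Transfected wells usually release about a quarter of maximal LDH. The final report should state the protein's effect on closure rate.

1. Assemble test and control mRNA particles a month early. Fresh particles at this dose damage membranes, which can distort closure rates, whereas stored ones can be much gentler and still express well.
2. Use 3 nmol of WRAP5 per microgram of mRNA to obtain charge ratio 5. Add mRNA to peptide in equal volumes of 5% glucose, wait 30 minutes and sonicate for five.
3. Keep the mixtures at 4 °C. Match their ages, or unequal injury could pass for a protein effect. Reserve peptide and frozen mRNA for fresh controls.
4. Confirm diameters of 50–90 nm by light scattering to exclude aggregation.
5. Transfect aged and fresh particles on one plate. Withhold serum for four hours to allow delivery, then add it to 10%.
6. At 24 hours, compare expression on one blot and calculate toxicity as 100 × (treated − untreated) ÷ (fully lysed − untreated). This check matters because the supporting evidence is narrow.
7. Measure migration with the aged batches if expression is adequate and toxicity is lower, ideally well under 20%.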